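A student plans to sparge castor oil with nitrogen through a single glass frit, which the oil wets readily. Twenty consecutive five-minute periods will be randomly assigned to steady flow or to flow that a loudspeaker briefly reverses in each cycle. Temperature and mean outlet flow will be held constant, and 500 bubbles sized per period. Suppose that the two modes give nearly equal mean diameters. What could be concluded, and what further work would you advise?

Model answer. One object receives both conditions in quick succession, so the design assumes that it recovers between them. Randomisation protects against background drift, but cannot undo a lasting change made by the treatment itself. Where such a change occurs, later controls come to resemble the treated samples.

The object here is the frit. Sintered alumina in viscous ionic liquids gives markedly smaller steady bubbles after oscillation, for half an hour or perhaps until dried, probably because backflow carries liquid into the pores. Glass in castor oil may behave similarly, though this needs testing. The student could therefore conclude only that the modes differ little on a recently oscillated frit. Declaring oscillation useless might discard a large, persistent benefit.

To distinguish these possibilities, she should begin again with a clean, dry frit and complete all steady measurements before the loudspeaker ever drives gas through it. An oscillatory block of similar length should follow, and then well over 30 minutes of steady flow. Call the three mean diameters S, O and P. If oscillation does nothing, they should agree within scatter and baseline drift. If it acts and lingers, both O and early P should fall below S. She should report the effect as 1 − O/S and the carryover as 1 − P/S, never pooling P with S.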